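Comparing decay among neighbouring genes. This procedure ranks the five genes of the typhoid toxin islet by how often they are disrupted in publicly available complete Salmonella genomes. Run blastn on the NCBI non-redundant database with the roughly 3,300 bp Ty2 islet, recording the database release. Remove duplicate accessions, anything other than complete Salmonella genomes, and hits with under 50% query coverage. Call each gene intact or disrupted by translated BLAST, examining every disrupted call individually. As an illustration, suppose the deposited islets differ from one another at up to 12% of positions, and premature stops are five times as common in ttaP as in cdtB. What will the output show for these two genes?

Your ranking depends first on whether a Ty2 query retrieves the divergent islets. At 88% identity, an 11-base blastn seed matches perfectly at roughly a quarter of positions, giving about 800 matching windows across 3,300 bp. Even a 28-base megablast seed matches at roughly 3%, or about 90 overlapping windows, and very few are needed to start an alignment. Losses would become serious at something like 25 to 30% divergence for blastn, well beyond your 12%. A premature stop barely affects the nucleotide score or coverage, so disrupted copies will be recovered as readily as intact ones.

What could run out is the hit list. The web default of 100 targets is smaller than the hundreds or more of complete genomes likely to carry the islet, and near-identical Typhi sequences would fill it first. That is just a search setting: allow several thousand targets and confirm that the number returned falls below the limit.

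The coverage filter could also discard heavily deleted islets, but that takes a loss of about 1,650 bp. Point mutations, small indels and even deletion of all of cdtB, roughly 800 bp, fall well short of it. Your ranking therefore describes genomes retaining most of the islet, and the filter does not distort the premature stops you are comparing. Those will be visible in the translated alignments, usually as internal asterisks, since the proteins remain easy to align at this divergence.

The output should show ttaP disrupted more often than cdtB, with about five times as many premature-stop calls among the same retained genomes. For example, if 2% have a stop in cdtB, about 10% will have one in ttaP. The overall disruption ratio will also be near fivefold if stops account for most lesions, and cdtB will rank as the more consistently intact gene.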